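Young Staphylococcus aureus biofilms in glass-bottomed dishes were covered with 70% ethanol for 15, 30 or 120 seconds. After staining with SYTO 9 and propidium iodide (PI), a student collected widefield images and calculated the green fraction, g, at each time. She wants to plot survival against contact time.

To see what g measures, follow a cell through injury. While intact, it has a green interior. Once its membrane leaks, PI enters and turns the interior red. If its nucleic acids are then lost, as absent staining suggests can happen, the red disappears. What remains is SYTO 9 bound near the membrane, which PI does not displace. At widefield resolution, this ring resembles the original healthy cell.

Let h be the share of green cells that are rings. Then gh of all imaged cells are damaged but green, giving:

Intact fraction = g(1 − h).

Damaged fraction = (1 − g) + gh.

With h unknown, she should plot g as a survival ceiling and 1 − g as a damage floor. Neither holds if many intact cells carry red coats of extracellular nucleic acids.

To find h, she should count hollow and filled green cells in separate structured illumination channels at every contact time, including untreated and killed controls. That also tests whether her strain forms rings, as the evidence is qualitative and reports conflict. Calling intact cells survivors requires colony counts too.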